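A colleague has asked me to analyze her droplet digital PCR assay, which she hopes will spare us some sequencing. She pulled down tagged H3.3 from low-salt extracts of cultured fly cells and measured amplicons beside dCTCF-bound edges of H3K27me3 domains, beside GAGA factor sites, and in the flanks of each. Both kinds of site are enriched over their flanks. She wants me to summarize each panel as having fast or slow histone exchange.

Marking both panels "fast" would probably get the dCTCF edges backward. There, low-salt H3.3 is high while metabolically measured exchange is below that of nearby chromatin. At GAGA factor sites, the two rise together as usual. Counting droplets does not change what the pull-down captures. I will ask her to run the same amplicons on pulse-labeled new histones, normalize to nucleosomal input, and compare sites with flanks, using the GAGA panel as a positive control. Until then I will report enrichment only, since averages from one cell line cannot classify her particular loci.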